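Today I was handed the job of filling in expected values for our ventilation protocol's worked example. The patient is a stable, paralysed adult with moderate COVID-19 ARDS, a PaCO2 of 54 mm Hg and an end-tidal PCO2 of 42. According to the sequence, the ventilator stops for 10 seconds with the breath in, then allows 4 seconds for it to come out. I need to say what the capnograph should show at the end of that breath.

I should put down about 55–56 mm Hg, which is PaCO2 plus 1–2, allowing roughly 6.5 either way. My instinct was to keep the 42/54 dilution and add a little accumulated CO2, landing in the mid-forties. But that assumes fixed dead space. A hold this long, followed by slow emptying, erases the average gap even in non-severe ARDS, probably because gas mixes, drifts towards venous levels and leaves sluggish units. The evidence is slim, so I will ask for comparisons with arterial samples taken just before our own holds.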